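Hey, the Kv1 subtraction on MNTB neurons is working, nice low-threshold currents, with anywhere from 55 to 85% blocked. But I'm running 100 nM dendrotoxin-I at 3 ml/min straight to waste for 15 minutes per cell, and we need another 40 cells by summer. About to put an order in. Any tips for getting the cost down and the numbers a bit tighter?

Recirculating will save you the most. You currently use 4.5 nmol per cell, about 32 µg, so 40 cells would take 1.3 mg.

1. Recirculate 10 to 15 ml of gently carbogenated toxin solution, closing the loop once the control ACSF has cleared. Even made fresh for each cell, that totals about 0.3 to 0.45 mg. If a loop is awkward, 1.5 ml/min for ten minutes uses a similar amount, provided the slices stay healthy and the block plateaus.

2. Add 0.1 mg/ml BSA to control and toxin solutions, keep tubing short, and freeze dated, single-use aliquots. Stay at 100 nM, since lower concentrations equilibrate more slowly and may add scatter.

3. Step to -40 mV every 20 seconds and subtract once the block plateaus. Measure there too, because Kv3 contributes more at positive voltages and lowers the percentage blocked.

4. Compensate series resistance by 70 to 80% and reject cells where it changes by more than 20%, since these large currents make subtraction sensitive to drift.

5. Record at a consistent depth and note mediolateral position. Kv1 varies along the tonotopic axis, so some of your spread is probably real.

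I'd order about 0.6 mg from one lot to cover lost cells, and check the first three recirculated recordings against your existing data. Ask for small dry vials and dissolve only about four weeks' supply at a time, since dendrotoxin aliquots may lose potency even when frozen. That limit is only a precaution, so plot percentage block against aliquot age, and test older stock against fresh before discarding it.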